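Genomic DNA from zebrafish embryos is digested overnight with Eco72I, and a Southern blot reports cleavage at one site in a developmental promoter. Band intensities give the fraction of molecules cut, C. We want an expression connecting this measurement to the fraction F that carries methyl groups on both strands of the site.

One methylated strand, whichever it is, only partly blocks Eco72I. At 1.8 units per pmol of duplex for 16 hours, unmethylated molecules (N) are all cut, fully methylated ones resist, and hemimethylated ones (H) are cut with probability h, roughly 0.5. Hence C ≈ N + hH.

Setting H and then N to zero gives C ≤ N + H ≤ C/h. Therefore F lies between 1 − C/h, floored at zero, and 1 − C. Equating survival with F picks the most generous answer. The half comes from short duplexes, so measure h using matching hemimethylated controls spiked into your genomic digest.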